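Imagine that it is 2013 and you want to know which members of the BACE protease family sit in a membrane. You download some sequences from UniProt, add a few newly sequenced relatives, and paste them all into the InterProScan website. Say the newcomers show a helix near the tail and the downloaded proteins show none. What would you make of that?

You might announce that the newcomers gained an anchor. But people working with these proteases learned that the site, at that time, left out terminal helices whenever the query was identical to a UniProt entry. Your pattern may simply show which proteins were already in the database.

So take a copy of each downloaded sequence, change one residue conservatively, well clear of the ends and any hydrophobic stretch, and submit it again. That restores omitted predictions. Running TMHMM and SignalP directly on the originals works too. Do one or the other, and then compare the tails.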